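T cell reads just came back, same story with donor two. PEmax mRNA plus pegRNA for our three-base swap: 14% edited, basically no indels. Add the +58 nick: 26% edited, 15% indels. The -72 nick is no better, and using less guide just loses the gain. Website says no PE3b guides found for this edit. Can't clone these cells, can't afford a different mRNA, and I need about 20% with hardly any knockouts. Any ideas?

Redo the PE3b search including NAG PAMs, as the website may only check NGG. PEmax recognizes NAG weakly, but that can suffice, and nicking mostly after editing causes far fewer indels.

Scan the edited sequence on the strand opposite the pegRNA protospacer, favouring guides where your swap creates the PAM or changes the ten bases nearest it. Some NAG guides may be inactive, so test a few.

If none helps, drop the nick and improve the pegRNA, since 14% is within reach of 20%.

1. Add silent changes beside the swap to make a bubble of four or five mismatches, which can evade mismatch repair. Destroy the PAM if possible, and test two or three versions.
2. Recheck PE3b at both PAMs, since a silent change can create an edit-specific nicking site.
3. Use end-modified synthetic pegRNAs, try twice the dose, and compare primer binding sites of about 10 and 13 bases.

Screen in one donor against your current pegRNA alone, then confirm in the second. If you're still short, try deoxynucleoside supplementation, checking viability, as nucleotide supply can limit editing in T cells.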